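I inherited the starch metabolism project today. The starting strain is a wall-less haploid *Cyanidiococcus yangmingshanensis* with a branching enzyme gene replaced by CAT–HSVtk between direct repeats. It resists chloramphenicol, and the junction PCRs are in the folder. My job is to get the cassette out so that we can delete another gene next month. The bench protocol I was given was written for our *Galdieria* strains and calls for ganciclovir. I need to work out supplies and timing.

The protocol's genus differs from mine, and that matters. Ganciclovir hardly inhibits CAT–HSVtk *Cyanidiococcus*, so unchanged cells would swamp my rare recombinants. I'll order 5-fluoro-2′-deoxyuridine (5-FdU) and add 10 µg/mL to chloramphenicol-free MA medium. Since this dose rests on a single background, I'll grow mutant and wild type with and without it. After a week, I expect the drug to have killed most mutant cells and spared wild type. I must keep that dead-looking flask for outgrowth at about three weeks, then clone, confirm excision by PCR, and check chloramphenicol sensitivity.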